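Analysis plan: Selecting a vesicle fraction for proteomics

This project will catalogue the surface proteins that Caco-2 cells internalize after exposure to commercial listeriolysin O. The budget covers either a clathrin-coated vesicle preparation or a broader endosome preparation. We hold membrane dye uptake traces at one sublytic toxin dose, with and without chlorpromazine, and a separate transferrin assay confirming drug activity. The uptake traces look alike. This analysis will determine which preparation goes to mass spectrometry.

The existing traces will not decide the preparation, because individually tolerated agents can jointly injure cells and obscure inhibition. Support for this concern comes from another toxin in glia, so we will test it directly.

Damage under combined treatment will determine which data are eligible. We will run vehicle, inhibitor, toxin and combination groups across doses extending well below the current one, recording each group's propidium iodide-positive fraction during uptake. Eligible doses must stimulate uptake, permeabilize fewer than about 5% of cells, and show no added damage from the inhibitor. Sensitization will prompt lower doses and comparison at matched cytotoxicity, or another inhibitor if none qualifies.

Each trace will be divided by its initial value, then by its similarly normalized toxin-free control, which is inhibitor alone for the combination. Curve areas will be compared within experiments.

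Inhibition at eligible doses, corroborated by dynasore and potassium depletion under identical controls, will favor coated vesicles. Failure of several validated perturbations across eligible doses will favor the broader preparation. Routes for individual proteins will require separate tests.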